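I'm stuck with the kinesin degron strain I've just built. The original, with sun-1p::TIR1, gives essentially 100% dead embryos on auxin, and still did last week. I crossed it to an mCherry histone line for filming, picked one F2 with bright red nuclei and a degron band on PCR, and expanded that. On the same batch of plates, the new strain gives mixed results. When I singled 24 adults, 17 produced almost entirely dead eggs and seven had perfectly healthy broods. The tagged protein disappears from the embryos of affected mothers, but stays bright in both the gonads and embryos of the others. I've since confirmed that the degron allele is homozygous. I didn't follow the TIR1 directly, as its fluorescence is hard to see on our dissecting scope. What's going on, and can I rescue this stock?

Your F2 was almost certainly heterozygous for TIR1, which is now segregating in the stock. Mothers with one or two copies degrade the kinesin, while those with none keep it and have healthy broods. Your 17:7 fits the roughly 3:1 split expected soon after such a cross. Germline silencing of TIR1 is a distant second possibility, and the plates are fine.

The stock should be easy to rescue:

1. If you have primers, genotype the seven resistant mothers or their pooled offspring for TIR1, with the original strain and N2 as controls. Absence confirms segregation. Use an assay that detects both the insertion and the empty site, so you can also recognize heterozygotes.
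2. Single about 20 L4s from the untreated stock onto plates without auxin. Let them lay for a day or two, then genotype the mothers. About a quarter or more should be homozygous for TIR1.
3. Test 16 to 20 L4 offspring from each candidate individually on your usual auxin plates, keeping their siblings off the drug. Choose a line in which every animal gives dead eggs. A heterozygous parent has only about a 1% chance of passing with 16 tested, so this also works without PCR. Testing the founder alone won't do, because one copy can be enough to kill the embryos.
4. Check that all offspring have red nuclei, since the histone marker could be segregating too. Confirm healthy broods off auxin, then freeze the line.

If resistant animals do carry TIR1, or a confirmed homozygous line keeps producing them, suspect silencing. In that case, or if you recover no homozygotes, cross back to the original strain and select TIR1 by PCR. The degron will stay homozygous throughout. Don't select by TIR1 fluorescence, since its usual mRuby tag is easily masked by mCherry.

For any movies already taken, only count embryos as depleted if you can verify that the tagged kinesin was gone.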